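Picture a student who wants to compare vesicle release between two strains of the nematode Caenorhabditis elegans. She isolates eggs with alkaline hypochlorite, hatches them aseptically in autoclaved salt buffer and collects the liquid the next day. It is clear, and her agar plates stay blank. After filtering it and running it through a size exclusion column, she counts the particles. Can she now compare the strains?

Yes, she can. With adult worms pulled from an animal's intestine, we would worry about mycoplasma, which slips past routine plating and gets counted among the vesicles. There we would use ciprofloxacin and test specifically each day. But look at where her larvae came from. They hatched from bleached eggs into sterile buffer, without ever meeting a host gut or serum. That route of contamination is absent, so she needs no extra drug. She checks a processed buffer blank, calculates particles per larva and compares the strains across independent batches.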